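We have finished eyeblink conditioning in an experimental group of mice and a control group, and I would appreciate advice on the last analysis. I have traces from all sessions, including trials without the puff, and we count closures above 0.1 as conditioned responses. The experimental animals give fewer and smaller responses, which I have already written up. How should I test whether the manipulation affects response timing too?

The detail that catches my attention is that your experimental animals give fewer and smaller responses. Any mouse makes little spontaneous eyelid movements, some exceeding 0.1, and these form a bigger fraction of the count when real responses are scarce. If that fraction is f, mean latency moves by f × (random mean − true mean). Onset and peak can both look abnormal through weak learning alone, and refining the onset algorithm will not help. Here is what I would do.

Start with no-puff trials that have a stable baseline and pass your criterion. Measure when each movement starts, when it peaks and how large it gets. Look past the usual puff time, bearing in mind that a wider window collects more spontaneous events.

Next, draw an amplitude-latency scatterplot for each group. Learned blinks should be large and peak around the expected puff, while spontaneous ones lie low across the window. Compare with session one, and apply your detector between trials to gauge its false detection rate.

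The essential move is to make this your main test, once for onset and once for peak:

`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Use each trial's amplitude as measured. Subtracting mouse or group means would leave the group comparison uncorrected. Switch to a spline if the plot bends, and distrust the fit if the groups have few amplitudes in common.

Then run two checks: drop the amplitude term, and separately raise the threshold above the low scatter, choosing it with group labels masked. If adjustment or the higher threshold erases the difference, weak learning may explain it. If large blinks of similar size still differ, you have evidence for a timing deficit.

Also compare each animal's latency coefficient of variation, its standard deviation over its mean, under both thresholds. Correcting means does nothing to remove inflated spread.

Finally, present frequency, size and adjusted timing as separate results with confidence intervals. Include the unadjusted estimate, since your manipulation could truly change size and timing together. A nonsignificant adjusted difference does not establish equal timing.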